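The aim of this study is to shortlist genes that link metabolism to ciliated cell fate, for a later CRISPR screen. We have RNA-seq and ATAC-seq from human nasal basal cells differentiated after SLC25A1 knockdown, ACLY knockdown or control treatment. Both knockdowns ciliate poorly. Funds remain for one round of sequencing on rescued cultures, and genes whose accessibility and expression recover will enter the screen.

A hasty shortlist would treat ACSS2 plus acetate as the rescued condition, and so select genes from cultures that are probably differentiating even worse. ACSS2 increases whole-cell acetyl-CoA, yet with acetate it deepens the ciliation defect of SLC25A1-deficient airway cells. We will therefore validate each rescue before ranking genes.

1. The primary contrast will be SLC25A1 knockdown cells expressing SLC13A5, with versus without citrate. Basal cells need this importer, and we will verify increased intracellular citrate.
2. The supporting contrast will be wild-type versus transport-dead R282H carrier, matched for protein.
3. A rescue qualifies if FOXJ1 promoter accessibility and H3K27 acetylation improve around day 2 at the air-liquid interface, and ciliated area and FOXJ1 mRNA improve at three weeks. Goblet counts will flag general differentiation failure.
4. Candidates must change in both knockdowns and move toward control in both contrasts. Partial recovery counts, because citrate rescue is incomplete.

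ACSS2 will be analyzed separately, crossing enzyme, acetate and knockdown, with baseline medium acetate recorded. No gene will be excluded for failing to recover there.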